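If a receptor stops talking to one of its signalling partners, has it lost the ability? Hold it in detergent, give it a certain combination of ligands, and one response can vanish while others persist. Put it in lipid and the response returns, possibly because detergent was distorting it. The general point is that we measure a protein together with its circumstances.

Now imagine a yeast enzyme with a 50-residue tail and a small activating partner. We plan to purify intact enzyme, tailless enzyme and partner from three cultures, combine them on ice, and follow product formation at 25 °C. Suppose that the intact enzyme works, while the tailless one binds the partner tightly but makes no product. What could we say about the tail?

Think about those three cultures. We would be judging a piece of a complex that had been made without the rest, and a piece that normally relies on its neighbours for its shape can fail for that reason alone. Our partner is the counterpart of the lipid. And just as the receptor's surviving responses don't validate the missing one, surviving binding doesn't prove that our enzyme is in good condition. We might call the tail catalytically essential when it isn't.

You may object that we did put the partner back. Here you need a fact that the receptor won't give you: afterwards can be too late. At least one tailless enzyme binds its partner but stays inactive on mixing, and works on co-expression. Probably the partner is a chaperone, and the tail lets intact enzyme recover from its absence.

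So co-express the truncation itself, with full length alongside. Gel filter the complexes, match enzyme concentrations, and saturate with partner. Include partner alone and a co-expressed catalytically dead mutant to exclude contamination. If the truncation now works, catalysis doesn't require the tail.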